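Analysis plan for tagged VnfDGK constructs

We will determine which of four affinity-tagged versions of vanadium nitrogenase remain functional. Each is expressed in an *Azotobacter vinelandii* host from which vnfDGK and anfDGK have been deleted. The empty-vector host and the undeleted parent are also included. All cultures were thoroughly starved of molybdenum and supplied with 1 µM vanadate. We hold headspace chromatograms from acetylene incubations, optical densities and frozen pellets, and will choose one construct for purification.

The customary analysis scores parent-like ethylene plus an ethane peak as successful complementation, but here the empty host could pass that test. It builds up NifDK and retains the genes for making FeV-co, which NifDK may incorporate. We therefore anticipate roughly parental activity, with ethane near 0.6% of ethylene, even from a host carrying a dead construct.

1. We will subtract cell-free blanks only and calculate rate as ppm × headspace mL / (25 × OD600 × culture mL × minutes), in nmol/min/mL at OD600 1.
2. We will report the empty-vector rate as biological activity. A high value will prompt deletion PCR and immunoblots for NifDK, VnfK and VnfG before any exclusion.
3. We will measure pellet Mo by ICP-MS and allow roughly 0.2 nmol ethylene/min per pmol when judging whether carryover explains the signal.
4. If the empty host is active, we will defer selection until the constructs have been retested in a host that also lacks nifDK.

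This expectation has a narrow evidence base, so our own empty-vector cultures will decide the matter. We will describe FeV-co loading as a hypothesis.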